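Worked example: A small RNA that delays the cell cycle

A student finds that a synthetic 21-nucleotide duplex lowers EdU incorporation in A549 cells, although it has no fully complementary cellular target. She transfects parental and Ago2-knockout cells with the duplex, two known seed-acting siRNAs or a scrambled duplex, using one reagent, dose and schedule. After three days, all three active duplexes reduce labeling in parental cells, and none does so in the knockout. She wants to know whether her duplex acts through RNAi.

The standard interpretation applies, and the result supports Ago2-dependent RNAi.

Difficulty arises when a vector-expressed transcript keeps its effect in an Ago2 knockout and the only positive control was transfected. Ago2 loss can abolish an siRNA's seed effect while sparing expressed shRNAs, so such an experiment needs seed-acting controls expressed in the same way as the transcript. Here, every RNA was a duplex delivered by the same transfection. The controls already match, and the analysis proceeds normally.

First, confirm that Ago2 protein is absent and that both lines take up the duplexes similarly. Poor delivery to the knockout would imitate rescue.

Second, divide the EdU-positive fraction for each duplex by that for the scrambled duplex in the same genotype. This accounts for any difference in baseline proliferation. A ratio near one means that the duplex has no effect.

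Third, read the positive controls. Both lose activity, so the knockout blocks seed-mediated effects under these conditions. Laboratories have had mixed results with Ago2 removal, and readers should verify this step in their own cells.

Fourth, read the test duplex across independent transfections. Its effect disappears along with those of the controls, which indicates that it requires Ago2. Restoring Ago2 should restore the effect and guards against a peculiarity of the clone.

Fifth, establish whether the seed is responsible. Alter positions 2–7 of the guide in one duplex, and preserve the seed while changing the downstream bases in another. A seed-driven effect should disappear with the first and largely survive with the second.

The student has no need to build shRNA vectors or delete further Argonautes. She can report an Ago2-dependent effect in these cells, and describe it as seed-based if the variants behave as predicted.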